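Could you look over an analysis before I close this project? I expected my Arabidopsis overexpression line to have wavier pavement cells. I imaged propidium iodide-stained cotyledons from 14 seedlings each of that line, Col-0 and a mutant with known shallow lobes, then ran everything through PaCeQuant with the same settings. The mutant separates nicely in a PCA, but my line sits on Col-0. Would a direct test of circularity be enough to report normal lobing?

A direct test would inherit any bias in which cells were measured. PaCeQuant can miss large, highly lobed cells, pulling a wavier line toward Col-0. Your control shows only that you can detect reduced lobing.

First, overlay the outlines on the raw images and count missed or split cells per genotype, noting their shapes.

Most importantly, take a sample the software did not choose. With genotypes hidden, draw a diagonal across each field and outline every complete, in-focus cell touching it in ImageJ. Aim for 60 to 100 cells per genotype in each of two or three replicates.

Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Diagonals favor big cells, so compare detected with missed cells within that sample. Estimate the difference from Col-0 by both methods, using seedlings as replicates. If detection depends on shape or the estimates disagree, use your tracings.

Evidence for this bias is limited, and your line may really be normal. Report that only if the traced sample's confidence interval excludes a meaningful change.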